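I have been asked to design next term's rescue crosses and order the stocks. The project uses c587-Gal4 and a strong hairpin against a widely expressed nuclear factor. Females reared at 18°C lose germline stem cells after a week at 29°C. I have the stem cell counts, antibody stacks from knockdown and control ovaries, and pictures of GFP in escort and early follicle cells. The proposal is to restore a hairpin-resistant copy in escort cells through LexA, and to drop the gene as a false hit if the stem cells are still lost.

I should measure the factor in cap cells before ordering anything, and budget for a cap cell rescue as well. The proposal assumes that only green cells lost protein. With c587, cap cells can be depleted even after cool rearing, probably because very little Gal4 supplies enough hairpin. Larval activity may contribute too. If the stem cells depend on the factor in cap cells, escort rescue would fail and we would discard a real hit.

My working prediction is strong depletion in escort cells, depletion in early follicle cells and partial or complete loss in cap cells. Germ cells should be untouched. The terminal filament presumably keeps the factor, though that is unverified.

First I will check that the stacks came from the same temperature schedule as the counts. I need to identify cells independently of Gal4, so if the anatomy is ambiguous I will restain with PZ1444 in the background and distinguish cap from escort cells by shape and location.

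For each type I will compute (knockdown signal − background) / (control signal − background). Cap cells need their own control value because they may start out dimmer. Germ cells can be my staining reference if they express the factor, but cap cells cannot.

Next I will try an independent hairpin and stain unshifted females. Healthy-looking ovaries at 18°C could already be depleted, which would affect when rescue has to begin. Gal80ts could limit early knockdown, although weak adult activity would remain possible.

The evidence for cap cell loss is qualitative and comes from few targets, so I cannot assume a percentage, and a stable factor might escape. If cap cells are depleted, I will plan escort, cap and combined rescues, staining each to confirm where protein returns. Failure of the escort rescue alone will not be grounds for dropping the gene.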